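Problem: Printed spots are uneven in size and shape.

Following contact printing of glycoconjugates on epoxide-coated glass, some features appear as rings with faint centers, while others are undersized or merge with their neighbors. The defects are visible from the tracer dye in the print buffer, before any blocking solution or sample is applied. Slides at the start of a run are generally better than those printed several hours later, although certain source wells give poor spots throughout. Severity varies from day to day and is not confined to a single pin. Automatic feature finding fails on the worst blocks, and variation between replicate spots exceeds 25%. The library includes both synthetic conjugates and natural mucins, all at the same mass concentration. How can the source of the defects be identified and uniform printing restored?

The most likely cause is evaporation, which explains the rings, the deterioration over hours and the daily variation. Wells that always print badly probably have a second problem with the sample itself, particularly the mucins, which are far more viscous than synthetic conjugates at the same mass concentration.

Control drying first. Hold the chamber at about 55 to 65% relative humidity and a steady temperature, logging both near the slides. Avoid going much higher, since spots can spread and merge. Keep source plates sealed until needed, spin them briefly, and use fresh plates for long runs. If rings persist, try 2.5 to 5% glycerol in the print buffer to slow drying and about 0.005% Triton X-100 to even out wetting. Too much detergent enlarges spots.

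Next, map the consistently poor wells to their contents. Check for bubbles and low volume, centrifuge the stocks to remove aggregates, and print the mucins at two-, four- and eightfold dilutions. Samples that spread may carry detergent from their stocks and need exchanging into the common print buffer. Print mucins last, with extra washes, because their residue can spoil subsequent samples.

A short test will separate these causes. Print tracer buffer, one good conjugate and one troublesome mucin with every pin, at the start and after several hours. At the late time point, print from both the exposed wells and freshly filled ones. Recovery with fresh wells implicates source evaporation, whereas failure of both points to pin fouling or chamber conditions. A mucin that fails from the outset needs reformulating.

If buffer alone still prints badly, clean the pins as the manufacturer directs, check that they dry fully after washing, and try another slide lot, warmed to room temperature before opening. Extra blotting spots and wider spacing will help with residual merging.

Before resuming production, confirm with a lectin that binding is preserved and replicate variation is below about 15%. Exclude merged features on existing slides.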